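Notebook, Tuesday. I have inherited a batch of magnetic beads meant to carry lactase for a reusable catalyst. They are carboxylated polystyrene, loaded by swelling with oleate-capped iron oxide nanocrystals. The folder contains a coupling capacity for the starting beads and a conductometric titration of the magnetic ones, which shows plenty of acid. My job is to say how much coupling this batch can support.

My first instinct was to copy a number from the folder, but that assumes the nanocrystals are tucked inside. Oleate-capped quantum dots end up at the surface of beads like these, and couplable carboxyls can shrink to roughly a third while titratable acid grows. Protons apparently reach groups that amines cannot. Iron oxide with the same coating might behave similarly, though I cannot assume the same factor.

What I need most is a direct measurement on the magnetic beads. I will run replicate 5 mg samples alongside starting beads, solvent-swollen beads and no-EDC controls. After an hour in excess EDC/sulfo-NHS in MES at pH 5, they get the disulfide reporter N-APPA overnight in pH 8 phosphate, at increasing doses to confirm saturation. Then I wash and cleave for 45 minutes in 4 mM TCEP.

Brown beads would ruin the absorbance, so I will remove them and read the supernatant, pooled with two rinses, at 343 nm. Capacity in nmol/mg is 10⁶ × corrected absorbance × mL/(8,000 × path in cm × mg). Lactase is bulky, so it still needs its own dose series.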